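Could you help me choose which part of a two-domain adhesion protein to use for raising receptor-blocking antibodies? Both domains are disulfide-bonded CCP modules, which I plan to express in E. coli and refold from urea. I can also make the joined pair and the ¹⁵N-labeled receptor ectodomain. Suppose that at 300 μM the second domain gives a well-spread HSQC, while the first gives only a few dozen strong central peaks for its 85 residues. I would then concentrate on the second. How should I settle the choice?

A few dozen peaks are too few for 85 residues. Overlap may account for some of the shortfall, but you may also be seeing only the flexible parts of slowly tumbling particles. The refolded CCP-like domain TGM-D1 gives mostly random-coil peaks, yet shows dispersed peaks in roughly the expected number when dilute and in CHAPS. It is probably folded and aggregating, although the detergent could be stabilizing a marginal fold. Your domain may differ, but start there before dropping it.

1. Dilute the first domain fifteenfold to 20 μM, step CHAPS up to 10 mM, and record the HSQC again. This matters most. Make both changes, because their separate contributions are unresolved.

2. Look at dispersion and peak count. A few intense central peaks can remain in a recovered spectrum. If everything stays clustered, work on disulfides, refolding and boundaries.

3. If it recovers, split a fresh 20 μM sample, add 10 mM CHAPS to one half, and give both the same long acquisition. Do not assume that a fold seen only in CHAPS survives in a detergent-free antigen preparation.

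4. Test binding without detergent. Add 1.2 equivalents of unlabeled domain to labeled receptor, such as 60 μM to 50 μM, and measure intensities as well as shifts. Labeled TGM-D1 in CHAPS shows no significant perturbation by TβRI, yet unlabeled TGM-D1 without CHAPS weakens or erases most backbone peaks of labeled TβRI.

5. Repeat with the second domain and a nonbinding control. Nonspecific sticking can also erase peaks, so their loss does not prove specific binding.

6. Compare the receptor affinities of the joined pair and the second domain. Calorimetry and surface plasmon resonance miss binding by isolated TGM-D1 even without detergent, yet including it tightens its neighbor's binding more than tenfold. Such a gain shows a contribution, though not necessarily direct contact.

If the pair binds clearly more tightly, use the pair as your antigen.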